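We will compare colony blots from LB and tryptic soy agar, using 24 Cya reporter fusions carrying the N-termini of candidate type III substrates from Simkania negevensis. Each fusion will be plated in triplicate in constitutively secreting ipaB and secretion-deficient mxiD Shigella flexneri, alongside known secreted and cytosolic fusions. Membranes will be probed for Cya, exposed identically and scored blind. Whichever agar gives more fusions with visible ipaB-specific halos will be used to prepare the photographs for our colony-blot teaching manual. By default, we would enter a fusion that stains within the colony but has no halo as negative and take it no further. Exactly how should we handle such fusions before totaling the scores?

Start with what the total is for. It selects the agar that gives more visible, ipaB-specific halos for teaching photographs, so the quantity being scored is whether a halo can be seen on that agar.

A fusion that stains within the colony is being expressed, but has not deposited detectable protein around it. It might still come from a true substrate, since Shigella may recognize a Simkania signal poorly, or secretion may need a missing chaperone or a longer stretch of the protein. That would matter in a catalog of Simkania effectors. Here, a true substrate without a halo is no more useful for illustrating halos than a nonsubstrate, and resolving the difference would change neither total.

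Next, one agar might reduce secretion, or hamper transfer to the membrane, so that a fusion gives a halo only on the other. That is the very difference being measured, and dropping such fusions or rescuing them with a more sensitive assay would obscure it. A fusion lacking a halo on both agars adds zero to each total and cannot alter the ranking.

The remaining risks are technical. A failed blot would be revealed by the known secreted fusion and the triplicates. Lysis or nonspecific leakage would show in the cytosolic control and the mxiD strain. Faint halos might be overlooked, but identical exposure and blind scoring apply the same threshold to both media, and a halo too faint to see would make a poor photograph anyway.

The default therefore poses no material risk to the choice of agar. Enter each fusion with colony staining but no halo as negative on that agar, take it no further, and total the scores as planned.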